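Dear colleague,

Anyone mapping neural circuits would naturally assume that the pairs of cells sharing most information are those joined by excitatory synapses. However, a spike that foretells silence is informative too. Cells that fire in opposition can thus rank highly with no connection, until the sign of their correlation is checked.

Something similar troubles super-resolution microscopy. A scarce protein appears as faint, patchy dots, and this noise probably drags down its correlation with a membrane marker. Make more of the protein and it may seem to have moved onto the membrane. In each case, one number blends the wanted property with a bystander. That brings me to your project.

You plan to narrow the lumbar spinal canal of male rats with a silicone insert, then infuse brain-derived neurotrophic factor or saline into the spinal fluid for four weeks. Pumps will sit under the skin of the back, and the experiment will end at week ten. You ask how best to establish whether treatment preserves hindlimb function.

If you choose a walkway, your blended number will be gait and your bystander pain. This factor supports motor neurons, but can also sensitise spinal pain pathways. In compressed mice, greater sensitivity can accompany better motor capacity and worse gait, probably because sore animals shorten and widen their steps. I can only suspect the same in your rats, but it could turn a benefit into apparent harm.

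Unlike the circuit mappers, you have no sign to recover from the same recordings, so you need separate measurements. Run rat-appropriate von Frey and tail flick tests with gait, before surgery and every two weeks, including in shams. At week ten, measure speed during continuous swims without wall contact, when the paws bear little load, and add rotarod. Let those two decide the motor ranking, and postpone rod training until then, lest it become a second treatment.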